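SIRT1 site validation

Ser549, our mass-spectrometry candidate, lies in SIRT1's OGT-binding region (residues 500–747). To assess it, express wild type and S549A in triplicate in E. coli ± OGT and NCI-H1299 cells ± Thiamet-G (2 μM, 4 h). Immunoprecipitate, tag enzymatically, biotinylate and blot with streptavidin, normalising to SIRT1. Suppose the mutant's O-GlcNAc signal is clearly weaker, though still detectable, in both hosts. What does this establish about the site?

I'm relying on an alanine substitution to remove one acceptor hydroxyl while leaving everything else alone. That logic works best when the residue is exposed and neither holds a fold together nor anchors the enzyme, so I need to ask whether Ser549 fits.

Its position within the OGT-binding region gives me pause, because poorer docking could lower glycosylation at other sites in both hosts. However, that region spans about 250 residues and is largely flexible sequence outside the catalytic core. OGT typically engages extended peptides through many contacts, including backbone contacts, and serine to alanine is a very small change. To explain the result, this one hydroxyl would have to supply much of the binding while the mass spectrometry had also misassigned the sugar or found only a trivial site. That is possible but unlikely, and an acceptor lying within the region its enzyme binds is unsurprising. An OGT co-immunoprecipitation would add reassurance, but my reading doesn't hinge on it.

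The method also assumes that the signal belongs to the construct. H1299 cells have their own SIRT1, which could contribute residual signal if the antibody captures it. E. coli has none, though, and its minus-OGT samples reveal labelling background. The drop in bacteria also makes altered mammalian phosphorylation or O-GlcNAcase activity an unnecessary explanation, and normalising to SIRT1 accounts for differences in expression.

Taken with the mass spectrometry, I would conclude that Ser549 is a genuine O-GlcNAc site and a substantial contributor to SIRT1's signal in both hosts. Residual signal above the minus-OGT background means that OGT can modify at least one other site as well. I would use S549A as a mutant with reduced glycosylation, without treating it as sugar-free or reading the size of the drop as the occupancy of Ser549.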